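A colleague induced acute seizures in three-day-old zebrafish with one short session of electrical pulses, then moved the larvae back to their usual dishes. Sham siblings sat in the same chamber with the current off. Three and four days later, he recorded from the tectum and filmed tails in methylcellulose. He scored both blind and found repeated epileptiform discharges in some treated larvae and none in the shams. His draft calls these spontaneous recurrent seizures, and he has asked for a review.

His description is justified. Calling a seizure spontaneous requires that the original provocation has ended. This becomes doubtful when larvae are injected with a convulsant such as kainic acid, because much of the compound can still be in the head three or four days later. In such experiments, even delayed seizures are ambiguous until tissue levels have been measured at the time of recording.

Here the provocation was an electric current, which stopped when the stimulator was switched off. No convulsant entered the animals, so a clearance assay would have nothing to detect and an extra washout period would serve no purpose.

The ordinary comparison therefore answers his question. The shams match the treated larvae in age and handling, the scoring was blind, and the claim rests on electrical recordings. He should go ahead with the draft, giving the proportion of affected larvae and their discharge rates for each day, with tail movements presented as a separate outcome. The finding supports an epileptic state through the fourth day after stimulation.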